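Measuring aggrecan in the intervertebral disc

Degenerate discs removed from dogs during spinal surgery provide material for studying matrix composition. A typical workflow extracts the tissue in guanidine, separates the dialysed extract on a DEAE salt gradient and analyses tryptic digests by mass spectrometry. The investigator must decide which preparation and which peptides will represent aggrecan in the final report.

Aggrecan peptides in such digests originate from intact molecules and from accumulated cleavage products. Anion exchange sorts these largely by their glycosaminoglycans, so G1 fragments without chains leave before the high-salt peak. Where they are plentiful, that peak yields weaker G1 signals than the original extract. An overall proteoglycan enrichment of a few fold offers no protection against this loss.

For equal peptide loads and comparable response, the signal ratio is approximately f/p, with f the share of peptide-containing molecules recovered and p the share of protein recovered. Retaining 15% of G1 and 20% of protein, for example, would lower the signal by a quarter.

Always reserve unfractionated extract and use it for total extractable G1. Examine chain-bearing forms in the high-salt peak with both G1 and G3 peptides. Tabulate the domains individually, since G3 may increase as G1 declines, leaving their sum little changed.

The balance depends on tissue and buffer and should not be assumed for canine disc. Establish it by processing a few extracts and their peaks identically and comparing each domain.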